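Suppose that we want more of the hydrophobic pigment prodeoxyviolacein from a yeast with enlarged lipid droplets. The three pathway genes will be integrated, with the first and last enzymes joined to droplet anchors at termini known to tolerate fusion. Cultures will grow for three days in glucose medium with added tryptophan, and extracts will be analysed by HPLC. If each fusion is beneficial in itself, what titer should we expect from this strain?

The usual fear is that an anchor will cripple its enzyme, but these termini tolerate fusion. More significant is that two proteins are being directed to a space that does not necessarily grow to receive them. When occupants share a fixed capacity, more of one means less of another, and their separate benefits fail to add up. The immune sensor RIG-I offers a precedent: a mutant that cannot release host RNA captures little stimulatory RNA from infected cells, probably because host RNA fills the places that viral RNA would take.

Here the capacity is droplet surface. A modestly helpful first enzyme may displace a very helpful last one, so multiplying their gains could badly overestimate the titer. The strain might still beat its cytosolic parent, concealing the loss.

Two helpful anchors can give less than half the product of the better one alone, apparently through crowding. Other laboratories find that combinations match or slightly exceed single fusions, so the outcome must be measured. Begin by anchoring only the enzyme with the most hydrophobic substrate, here the last, in both inward and cytosol-facing versions. Test the first enzyme separately, facing the cytosol. Then grow the double fusion beside the best single one, blot for falling abundance of each protein, and keep both anchors only if titer improves.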